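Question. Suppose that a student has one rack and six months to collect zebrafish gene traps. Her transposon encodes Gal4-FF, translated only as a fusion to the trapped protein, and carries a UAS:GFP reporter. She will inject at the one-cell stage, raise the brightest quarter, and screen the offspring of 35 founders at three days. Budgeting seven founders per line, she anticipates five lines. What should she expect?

Model answer. Her forecast assumes that a weakened activator will be detected as often as a strong one, even when the host gene sets its supply. But handicaps accumulate. Low potency, low abundance and an awkward attachment may each be tolerable, yet together leave a signal too faint to score.

Gal4-FF is attenuated, expressed at endogenous levels and fused to another protein, so its output probably falls below detection. Seven founders per line is the rate for Gal4-VP16. On limited evidence, Gal4-FF does roughly threefold worse at best, and she should be prepared for no lines at all. Taking the brightest quarter of a dim batch is no safeguard, and extra founders may not help.

She should switch to Gal4-VP16, whose fusions cause no overt abnormalities even in very bright lines. Any weaker activator must first be compared with it by injecting 25 pg of each plasmid with 25 pg of transposase mRNA, and imaging at three days at the same settings. Visible dimness calls for redesign. With the brightest 20–30% of Gal4-VP16 embryos raised, five lines is a reasonable forecast.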